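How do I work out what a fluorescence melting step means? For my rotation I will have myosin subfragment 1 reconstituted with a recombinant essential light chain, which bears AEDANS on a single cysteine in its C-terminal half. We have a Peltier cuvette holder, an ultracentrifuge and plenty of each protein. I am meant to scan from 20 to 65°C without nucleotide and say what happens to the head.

Best answer: Start by listing the places where your dye could end up. Whenever a label rides on one member of a complex, the list includes that member floating about by itself. People tend to picture this state as exposed, but a lone protein has folds and greasy patches of its own, so separation can push the colour either way.

Your light chain appears to go the unintuitive way, from roughly 491 nm bound to 486 nm free. Expect a blue step at around 45°C. Going by colour alone, you would report that the dye gets buried in a clump of cooked protein, when the chain is most likely coming off as the regulatory domain unfolds.

Those peak positions rest on few spectra, so measure the free labelled chain yourself. Excite at 365 nm and compare it with the reconstituted head at 20°C. Next, scan both at 1°C/min, plotting I450/I535. Release predicts that the head's ratio will rise towards that of the free chain, which should itself stay level. For physical support, spin cooled aliquots at 140,000 g for 20 minutes and run the supernatants on a gel. Expect only about half the light chain to remain once the heavy chain has pelleted, since aggregates may trap the rest.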